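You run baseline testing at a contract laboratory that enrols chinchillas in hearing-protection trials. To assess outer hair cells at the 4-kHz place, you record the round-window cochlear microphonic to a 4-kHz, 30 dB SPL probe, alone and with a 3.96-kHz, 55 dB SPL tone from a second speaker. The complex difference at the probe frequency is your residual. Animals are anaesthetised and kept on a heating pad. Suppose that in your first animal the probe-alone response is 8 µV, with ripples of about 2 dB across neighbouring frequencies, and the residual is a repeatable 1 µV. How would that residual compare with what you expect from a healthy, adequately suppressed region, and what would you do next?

The probe enters at the base and travels past a long stretch of outer hair cells before peaking at the 4-kHz place. My electrode sits beside those basal cells, which respond nearly in phase, so their currents add efficiently. Around the peak the cells are farther away and phase changes rapidly, so much of their output cancels before I record it. Most of my 8 µV should therefore be basal, even in a perfect ear.

Then I add the second tone. At 55 dB SPL, 25 dB above the probe and very close in frequency, it should strongly suppress the amplified response near the peak while leaving the nearly linear basal response alone. Subtraction discards that unchanged majority. A residual of one eighth thus doesn't mean that I suppressed only an eighth of the target region. A louder suppressor might enlarge it, but would spread basally and cost me place specificity.

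The ripples give me a rough check. A 1 µV component rotating in phase against about 8 µV swings the total between 7 and 9 µV, or 2.2 dB peak to trough, much as I see. Some of that component may be energy returning from the 4-kHz region and driving basal cells, so I can't treat it as a count of local hair cells, but it still depends on that region working.

Could I be measuring an artefact? Separate speakers make transducer interaction unlikely, and linear electrical pickup subtracts out. Repeatability argues against noise or drift, the pad limits cooling, and neural phase locking is weak at 4 kHz.

I read 1 µV as about what a healthy, adequately suppressed region should give. I'm fairly confident of that, although one animal doesn't establish a normal range. I'll record it as this animal's baseline and continue testing with the same settings.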